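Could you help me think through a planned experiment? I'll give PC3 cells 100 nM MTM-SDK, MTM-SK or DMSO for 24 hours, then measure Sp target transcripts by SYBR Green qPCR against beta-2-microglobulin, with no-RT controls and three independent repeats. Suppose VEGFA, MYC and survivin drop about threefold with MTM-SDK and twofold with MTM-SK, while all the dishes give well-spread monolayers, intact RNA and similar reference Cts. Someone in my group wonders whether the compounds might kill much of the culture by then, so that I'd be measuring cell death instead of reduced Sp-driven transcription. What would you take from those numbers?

I start with what the qPCR responds to, which is the amount of each transcript relative to beta-2-microglobulin in the cells that were harvested. Dying cells could lower that ratio, since apoptosis degrades mRNA and can hit transcripts unequally, so your colleague's suggestion is reasonable.

What would I see if death were the whole explanation? If affected cells lost these targets but kept their reference RNA, they would have to make up half to two-thirds of the harvest. I would expect widespread rounding, detachment and probably poorer RNA. You have well-spread monolayers, intact RNA and similar reference Cts. The Cts alone say little if RNA input was equalised, but the observations together argue strongly against mass death. Any cells that floated off would mostly leave with the medium, and a 10% dying fraction among the rest could lower the ratio by only about 10%.

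I also wonder whether broader transcriptional inhibition could give this signal, because short-lived messages such as MYC would fall faster than a stable reference. These compounds bind GC-rich DNA and displace Sp factors, so reduced Sp-driven transcription is the natural reading, although three targets cannot show that only Sp-dependent genes are affected.

I would take the numbers as real reductions in VEGFA, MYC and survivin mRNA in largely living cells, consistent with inhibited Sp-driven transcription, with MTM-SDK having the larger effect at 100 nM. The cells may grow more slowly or die later, but wholesale killing does not explain your 24-hour result.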